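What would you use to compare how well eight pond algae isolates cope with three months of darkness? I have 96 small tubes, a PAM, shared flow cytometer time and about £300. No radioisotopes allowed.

I'd use regrowth after darkness as the main measure, because Fv/Fm can stay high in cells that no longer divide or show measurable electron transport.

Set up eight isolates with three replicates for harvest at 0, 4, 8 and 13 weeks, which uses all 96 tubes. Start at similar biovolumes, wrap tubes individually in foil, hold them at one temperature and open each only once.

At each harvest, measure Fv/Fm and run a rapid light curve on a subsample, calling it photosynthetically active only if transport is measurable. Count cells by flow cytometry with SYTOX Green, using heat-killed controls. Then dilute tenfold into fresh medium under modest light, even if transport was undetectable, and follow fluorescence with the PAM for two weeks. Compare lag and growth rate with each isolate's own time zero.

Spend the money on stain and multiwell plates. For filamentous or clumping isolates, count by microscope, and for percentage survival, add a dilution series.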